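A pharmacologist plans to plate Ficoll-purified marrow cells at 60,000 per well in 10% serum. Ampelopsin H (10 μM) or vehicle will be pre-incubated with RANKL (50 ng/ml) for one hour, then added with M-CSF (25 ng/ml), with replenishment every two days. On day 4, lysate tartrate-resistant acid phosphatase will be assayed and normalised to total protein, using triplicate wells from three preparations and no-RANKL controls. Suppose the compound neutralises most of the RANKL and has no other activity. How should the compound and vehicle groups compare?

The enzyme you will measure is made when M-CSF-supported precursors respond to RANKL, so I would first follow the ligand. At 50 ng/ml, RANKL is roughly 1–3 nM, leaving the compound in several-thousandfold excess. Serum binding could reduce the free compound, but you have stipulated effective neutralisation, and replenishment renews it. Residual RANKL would hide the effect only if it still gave a near-maximal response. Your dose is within the usual working range, so cutting it to perhaps 5–10 ng/ml should appreciably weaken differentiation by day 4.

Next, some of the enzyme is secreted and discarded with the medium, and some could leave with detached cells. To erase the difference, the vehicle wells would have to lose most of their extra enzyme. That is unlikely this early, since differentiating cells remain adherent and retain abundant intracellular activity, including before they fuse.

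Finally, killing precursors could lower the signal and resemble inhibition. That would be an additional activity, however, which your premise excludes, and M-CSF maintains survival in both groups. Dividing by protein also largely corrects for modest differences in cell number, provided you wash away the serum before lysis. Undifferentiated macrophages will still contribute protein while making comparatively little enzyme, so normalisation should preserve the contrast.

You should therefore see clearly lower tartrate-resistant acid phosphatase activity per unit protein with ampelopsin H than with vehicle, moving towards the no-RANKL control. It will probably remain somewhat above that control because some active RANKL is left, and the control itself will not be zero because macrophages have basal activity. Total protein should be broadly comparable. The percentage fall need not equal the percentage of RANKL neutralised, since the response is nonlinear, but the planned assay should show the inhibition.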